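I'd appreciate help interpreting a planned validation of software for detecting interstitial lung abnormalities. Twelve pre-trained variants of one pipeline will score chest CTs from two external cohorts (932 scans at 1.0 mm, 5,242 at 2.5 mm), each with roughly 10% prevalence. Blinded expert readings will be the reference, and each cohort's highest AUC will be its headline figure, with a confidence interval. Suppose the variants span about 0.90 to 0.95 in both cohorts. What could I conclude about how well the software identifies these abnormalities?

I picture the lung first. Its owner lies down, breathes in and holds still for a few seconds. Fibrosis won't change during that wait, but dependent tissue can partly collapse and mimic early disease, and 2.5 mm slices then blur fine reticulation. Could the software be scoring something other than the abnormality? The experts see the same captured lung, so if collapse or blurring often fooled the software alone, its AUC would fall. Similar ranges at both thicknesses argue against a large effect. Errors shared with the readers remain possible, so the claim concerns agreement with expert CT reading.

Next, that same image is scored twelve times, and the winner is picked using the labels that also grade it. That makes the headline optimistic, and an ordinary confidence interval ignores the selection. How much could it matter? There are about 93 positive scans in one cohort and 524 in the other, giving rough AUC standard errors of 0.015 and 0.007. Variants of one pipeline make correlated errors, and only the unshared noise drives selection. I'd roughly estimate the inflation at 0.01 in the smaller cohort and a few thousandths in the larger. It would have to be many times that to undermine good discrimination. More decisively, even the worst variant reaches about 0.90 in both external cohorts, which picking a winner cannot explain.

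I'd conclude that the software discriminates well between scans with and without expert-identified abnormalities in both cohorts, with the best variants probably around 0.94 to 0.95. I'd report all twelve, label the headline as the best of them, and show how each cohort's winner performs in the other. Practical use still needs a threshold: at 10% prevalence, for example, 90% sensitivity and 85% specificity would mean that 40% of flagged scans are true positives.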